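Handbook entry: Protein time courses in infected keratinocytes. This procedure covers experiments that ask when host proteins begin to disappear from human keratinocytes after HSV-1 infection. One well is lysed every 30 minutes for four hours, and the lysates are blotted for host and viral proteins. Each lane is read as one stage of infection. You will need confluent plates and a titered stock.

1. Bind about 20 infectious units per cell for an hour at 4°C, then rinse cold. Five would infect nearly everything, but the typical cell would trail the earliest further.
2. Warm rapidly to 39°C and hold there. This tightens expression onset most. Simultaneous entry at 37°C leaves hours of spread, much of it apparently arising inside the nucleus.
3. Harvest matching uninfected wells at 39°C, because heat changes host expression.
4. Pilot both temperatures, scoring a native viral protein cell by cell, because support comes mainly from a heat-responsive reporter in Vero cells.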